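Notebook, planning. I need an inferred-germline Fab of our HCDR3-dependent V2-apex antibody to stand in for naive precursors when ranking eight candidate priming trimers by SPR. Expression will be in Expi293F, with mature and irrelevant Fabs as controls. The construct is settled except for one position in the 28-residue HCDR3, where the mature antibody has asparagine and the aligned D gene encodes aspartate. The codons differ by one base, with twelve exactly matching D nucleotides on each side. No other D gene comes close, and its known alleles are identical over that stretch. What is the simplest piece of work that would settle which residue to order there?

The question is whether this asparagine arose during recombination or through later hypermutation. Near a D segment's edge I couldn't tell, because trimming and untemplated addition can put any base there. This mismatch, though, has twelve matching nucleotides on each side. For it to be junctional, one whole flank would have to reproduce the D sequence by chance, roughly one in seventeen million with equal base frequencies. Biased nucleotide addition won't bring that anywhere near the probability of one ordinary somatic substitution.

Could I have the wrong template? No other D gene comes close, and all known alleles agree across the stretch. An undocumented allele in the donor remains conceivable, but a single G-to-A change in an affinity-matured antibody is far more readily explained by mutation. Sequencing the donor's genomic locus would spend time and material on that remote possibility, and lineage sequencing might never recover members early enough to be informative.

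The residue also has chemical consequences. Aspartate adds negative charge, which may favour binding to the basic V2 apex, and it can encourage sulfation of nearby tyrosines in Expi293F cells. Asparagine could carry a glycan if it sits in a sequon. So the choice might affect my trimer ranking, but a naive B cell bearing aspartate would have had the same charge and local sulfation signal. Those are properties I want the Fab to represent, and they give me no reason to keep the mature residue.

I could make both versions and compare them by SPR, but binding cannot tell me which came first. Whichever bound better, I would still choose the ancestor from the nucleotide alignment. Picking the stronger binder could even flatter the candidate trimers, defeating the purpose of a precursor stand-in.

The alignment I already have settles this well enough that no new work is warranted. I'm very confident the asparagine is somatic, so I'll order aspartate at that position and rank the eight trimers with that Fab.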